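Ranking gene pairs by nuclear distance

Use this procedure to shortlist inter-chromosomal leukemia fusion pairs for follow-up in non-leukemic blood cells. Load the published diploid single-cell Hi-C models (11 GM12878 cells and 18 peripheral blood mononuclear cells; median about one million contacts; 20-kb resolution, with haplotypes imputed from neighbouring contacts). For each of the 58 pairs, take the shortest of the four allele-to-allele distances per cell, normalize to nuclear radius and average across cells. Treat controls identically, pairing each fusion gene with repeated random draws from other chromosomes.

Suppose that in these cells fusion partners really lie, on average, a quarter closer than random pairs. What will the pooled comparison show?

Expected result: The fusion pairs should have a clearly smaller mean normalized distance than the controls. Taking the shortest of four distances lowers both averages, so it does not itself favour the fusion pairs.

Reliability: These distances are modelled from ligation contacts in only 29 cells, and contacts between chromosomes are relatively sparse. To mislead, the modelling would have to scramble positions across much of the nucleus or selectively misplace fusion partners. About a million contacts per cell constrain chromosome arrangement well at the scale needed here. If random pairs are roughly two-thirds of a nuclear radius apart, a quarter of that is several hundred nanometres or more, which is coarse compared with a 20-kb segment. Local placement and imputation errors affect both groups and would mostly blur the difference slightly. The cells also carry no leukemia fusions that could join the partners physically.

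Sampling is adequate for the pooled question. The 58 pairs across 29 cells supply nearly 1,700 distances. These are not fully independent, because they share cells and some genes, but each cell provides its own comparison of fusion and control averages, and a gap this large should recur in most cells.

Interpretation: The pooled comparison will show fusion partners lying significantly closer than random pairs, by roughly a quarter or slightly less. Proceed to rank the pairs by mean normalized distance and take the closest forward for follow-up.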